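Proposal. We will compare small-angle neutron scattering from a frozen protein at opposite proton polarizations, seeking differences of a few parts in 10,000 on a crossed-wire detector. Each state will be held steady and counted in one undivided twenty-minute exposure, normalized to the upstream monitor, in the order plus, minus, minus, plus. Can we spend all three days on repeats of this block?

Review. Slow drift is the obvious concern, but your symmetric order cancels its linear part.

A tiny difference between alternating states also raises the question of whether the instrument alternates with them. Wire detectors can vary by about 7 × 10⁻⁴ per pixel over a repeating sequence of time frames, probably through their readout. In time-resolved work, this mimics transmission changes and contaminates low Q, so one subtracts an identically framed blank and avoids normalizing by a beam spot.

That artefact needs the states to occupy different positions in a frame cycle. You have no such cycle, since each state gets a whole exposure, acquired in the same way. Take the usual static backgrounds and give the remaining time to repeats. Calculate plus minus minus for each block, and estimate the uncertainty from the scatter between blocks.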